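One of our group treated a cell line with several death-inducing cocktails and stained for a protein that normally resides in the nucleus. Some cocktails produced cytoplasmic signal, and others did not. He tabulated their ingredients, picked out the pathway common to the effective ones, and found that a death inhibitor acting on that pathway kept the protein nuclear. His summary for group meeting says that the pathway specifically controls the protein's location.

Cytoplasmic signal in dying cells can arise when one protein is selectively released or when many nuclear proteins escape together. Either process can be reproducible, restricted to certain cocktails and blocked by a death inhibitor. His table could therefore be grouping unrelated events under one pathway.

The missing measurement is a second nuclear protein, followed through every cocktail. It should be soluble and resemble the target in size and resting location. A paralog is ideal unless it shares the proposed regulation, whereas histones and lamins are too firmly anchored to be informative.

Using the same cells, labeling and time points, including some before rupture, he should measure each protein's integrated cytoplasmic intensity as a fraction of its cytoplasmic and nuclear total, after background subtraction. Shifts should exceed untreated variation and hold up on fractionation.

Cocktails that move both proteins give no evidence of target-specific control. Those that move only the target show selectivity relative to that comparator and merit single-ingredient tests, followed by inhibitors and genetics. Until then, his summary should describe the localization and call its specificity untested.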